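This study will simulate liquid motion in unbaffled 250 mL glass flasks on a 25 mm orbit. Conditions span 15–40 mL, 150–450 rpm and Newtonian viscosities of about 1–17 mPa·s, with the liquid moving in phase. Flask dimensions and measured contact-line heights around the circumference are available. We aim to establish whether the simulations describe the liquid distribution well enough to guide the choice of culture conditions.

Geometry will be settled first. From the maximum inner radius R, corner radius r and cone angle α from vertical, we will draw a base arc of 90° + α, meeting the cone tangentially at height r(1 + sin α) and radius R − r(1 − cos α). Stopping at 90° leaves a kink that can depress crest and tail by up to roughly 15 mm, far beyond static estimates. That magnitude is poorly established across conditions, so each will be checked against measurement.

We will use a volume-of-fluid solver, k-ω SST turbulence and 140 µm wall cells. The rotating horizontal acceleration will be (2πn)²d₀/2, with n in revolutions per second and orbit diameter d₀.

Heights where liquid fraction crosses 0.5 will be plotted against angle from the centrifugal force, sampling 0.05–1 mm from the wall and moving inward until the bulk outline stabilises.

Leading edge, crest and tail will be judged separately, allowing crests up to 3 mm low. A low tail with a shoulder at junction height will trigger a geometry inspection. Contact angle and surface tension will stay fixed, since modest changes matter little.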